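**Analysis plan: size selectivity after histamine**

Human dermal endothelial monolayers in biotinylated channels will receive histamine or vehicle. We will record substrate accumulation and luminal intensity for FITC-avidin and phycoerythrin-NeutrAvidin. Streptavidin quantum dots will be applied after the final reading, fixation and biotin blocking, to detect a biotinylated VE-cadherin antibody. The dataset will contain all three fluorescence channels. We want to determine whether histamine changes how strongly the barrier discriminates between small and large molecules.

We will use a conventional comparison by size. Such comparisons become misleading when probes cross by different routes. In particular, streptavidin dots perfused over living endothelium appear to move through cell bodies, and their baseline apparent permeability can be some four times that of a protein as small as albumin. Here the dots serve as a stain after fixation and contribute no transport measurement. Both permeability probes are proteins expected to use junctions, so ranking them by size is appropriate.

For each protein, we will fit captured intensity I against time and compute P = (dI/dt)(V/A)/I₀. The luminal intensity I₀ will come from the same segment, and V/A will equal ab/[2(a+b)] for channel width a and height b.

We expect avidin to cross faster than the larger conjugate. The primary outcome will be the large-to-small permeability ratio, compared between treatments on a logarithmic scale with independent cultures as replicates. An increase in both permeabilities, together with a ratio closer to one, will be interpreted as junctional opening with reduced size selectivity.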